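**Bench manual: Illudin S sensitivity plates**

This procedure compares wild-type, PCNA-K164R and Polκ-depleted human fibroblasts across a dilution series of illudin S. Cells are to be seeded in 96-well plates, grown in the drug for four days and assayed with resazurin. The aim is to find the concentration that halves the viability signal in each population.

Resazurin signal comes from living cells and reflects growth and death over the whole exposure. Fiber assays sample just minutes, and need a 3 h wait after illudin S washout because the K164R defect emerges late in at least one fibroblast line. Four days far outlasts that lag.

1. Include vehicle and cell-free wells, which define full signal and background.
2. Add resazurin on day four with no recovery period, since the defect has had ample time to act.
3. Subtract background, normalize to vehicle to correct for growth differences, and fit the curves as usual.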